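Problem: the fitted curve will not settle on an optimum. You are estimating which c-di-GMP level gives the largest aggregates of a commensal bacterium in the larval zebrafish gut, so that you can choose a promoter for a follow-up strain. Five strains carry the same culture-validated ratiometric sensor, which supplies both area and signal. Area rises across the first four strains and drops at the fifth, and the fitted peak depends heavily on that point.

Possible cause: the sensor may disrupt host aggregation where it is most induced, making both coordinates of the fifth point invalid. Culture validation cannot exclude this, although the effect is poorly characterized.

Remedy: put versions carrying only constitutive GFP into separate larvae, with the same dose and timing, and use their areas throughout. Compare aggregate size, number and compactness across labels, fifth strain first. Refit using only strains that agree. For the others, report GFP size without a host c-di-GMP value. If the drop disappears with GFP, abandon the apparent optimum.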